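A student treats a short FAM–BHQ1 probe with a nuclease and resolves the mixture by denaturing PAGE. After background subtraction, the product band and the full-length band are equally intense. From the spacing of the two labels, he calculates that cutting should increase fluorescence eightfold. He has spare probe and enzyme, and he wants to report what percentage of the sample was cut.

**Should he multiply the full-length signal by eight?**

No. Denaturing PAGE can remove most BHQ1 quenching, probably by chemical modification, making intact probe over half as bright as product. Factors from distances or solution readings can therefore greatly underestimate cleavage.

**What should he use instead?**

Evidence across probes is sparse, so he should run equimolar fully cut and intact standards and measure their brightness ratio, f, as cut divided by intact.

**Supposing f is 1.5, how much was cut?**

Product/(product + f × intact) gives 1/2.5, or 40%. Using eight would give only 11%.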